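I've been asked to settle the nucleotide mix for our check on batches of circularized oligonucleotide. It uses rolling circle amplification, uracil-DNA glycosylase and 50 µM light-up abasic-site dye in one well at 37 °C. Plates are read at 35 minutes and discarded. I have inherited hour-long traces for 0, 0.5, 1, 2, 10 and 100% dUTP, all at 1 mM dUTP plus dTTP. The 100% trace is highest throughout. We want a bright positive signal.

Is there any reason to distrust the top trace? There would be if I were using a brief pilot to choose conditions for several hours or overnight. In this kind of reaction, high dUTP fractions lead for around 100 minutes, and those below about 2% can finish brighter in a long run.

Our plates are read at 35 minutes, however. That is well before any expected crossing, and the traces already cover the moment we care about. The 100-minute figure is only approximate, but I don't have to rely on it, because I can see that nothing overtakes 100% within our window. I can simply choose the brightest condition.

My steps are as follows.

1. I'll keep 35 minutes as the readout and take that time point from each trace.

2. I'll use the existing series. It covers dUTP/(dUTP + dTTP) roughly logarithmically at a constant total, so the wells are comparable.

3. I'll note the dye budget. Sites amount to about the dUTP fraction times the dUTP plus dTTP consumed. Our 50 µM dye would be outnumbered above 5% if the full 1 mM were used, but I have no reason to assume full consumption this early. That arithmetic doesn't override a direct reading.

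4. I'll subtract the 0% well and rank the rest. Removing the same background from each leaves 100% on top.

5. I'll replicate 100% and its neighbor, 10%, at 35 minutes as ordinary confirmation. The lowest fraction didn't win, so I have no need to extend the series downward, and an overnight run would have no bearing on this check.

Provided the replicates agree, the protocol will specify 1 mM dUTP and no dTTP. I'll titrate again if we change the circle, enzyme, dye or nucleotide concentration. For now, I'm going ahead with 100%.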